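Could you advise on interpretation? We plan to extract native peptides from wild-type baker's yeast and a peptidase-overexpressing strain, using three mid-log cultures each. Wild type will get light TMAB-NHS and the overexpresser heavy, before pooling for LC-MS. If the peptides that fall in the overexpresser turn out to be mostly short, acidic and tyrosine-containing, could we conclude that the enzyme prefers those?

Your strains will go through separate chemical treatments before you compare them. Whenever preparation can change a molecule in an unplanned way, the original form reads low although the cells held plenty. On Western blots, for instance, heating a membrane protein in strong detergent can shift most of it into an aggregate, leaving a misleadingly faint monomer band.

Your faint band would be the heavy-tagged peptide. If that reagent causes more side reactions, you would see apparent substrates in all three replicates, sharing whichever residue it attacks.

Tyrosine fits that explanation. In assays on peptide libraries, TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. I can only suspect this in your extracts, but you couldn't yet claim the preference. Swap tags between replicates: a biological decrease should stay with the strain, and a chemical one with the tag. Search for iodinated and cyanylated products, and by default set aside all Tyr, His and Cys peptides, unmodified versions too. Then reassess length and acidity among those remaining, and describe the tyrosine preference as untested.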